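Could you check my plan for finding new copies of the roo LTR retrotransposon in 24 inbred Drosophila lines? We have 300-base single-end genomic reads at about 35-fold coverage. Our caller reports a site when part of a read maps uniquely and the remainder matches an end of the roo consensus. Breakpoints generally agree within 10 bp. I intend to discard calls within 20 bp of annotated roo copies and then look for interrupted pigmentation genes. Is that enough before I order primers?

A hasty list taken straight from the caller could count the edges of reference roo copies as new insertions, or count one insertion twice because its junctions are slightly offset. Your small pad and ordinary merging deal with both errors.

A small pad becomes inadequate in two circumstances familiar from human Alu searches. Alu derives from 7SL RNA, so reads from 7SL loci can match its consensus, and candidates within 200 bp of those loci are excluded. Also, read pairs from unusually long or short fragments can suggest an insertion hundreds of bases from an existing element, which calls for a pad of about one fragment length.

Your element is unrelated to 7SL, and your single-end reads locate junctions directly, with no mate distance to misread. Go ahead with your plan.

1. Remove duplicate reads, and retain those with a confidently unique genomic anchor.
2. Merge nearby junctions into single events, allowing for the short target-site duplication. Require independent supporting reads, preferably at both ends.
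3. Select the reference roo annotations, including solo LTRs, extend them by 20 bp on each side, and remove overlapping calls. This comfortably covers your breakpoint scatter.
4. Leave unrelated repeat families unmasked, since excluding them would hide real insertions that have good anchors.
5. Intersect the remaining sites with your gene models, and inspect the alignments at each pigmentation gene hit.
6. Run junction PCR on a random sample of calls, using a line without each insertion as a control. The fraction of interpretable assays that refute the call estimates false discovery.
7. Confirm the pigmentation candidates individually, because your conclusions will depend on those particular sites.

You can order primers as soon as you have inspected the alignments.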